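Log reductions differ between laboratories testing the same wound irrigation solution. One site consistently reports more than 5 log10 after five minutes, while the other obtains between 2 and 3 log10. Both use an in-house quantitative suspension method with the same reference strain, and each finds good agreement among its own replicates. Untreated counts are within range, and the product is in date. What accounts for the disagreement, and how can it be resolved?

The likeliest cause is incomplete neutralisation at the site reporting more than 5 log10. Residual antiseptic keeps acting in the dilution tubes and on the agar, reproducibly inflating the kill. Check the following in order:

- Neutralisation should be validated at both sites. Add a small inoculum to neutralised product, neutraliser alone and diluent, aiming for about 100 colonies per plate. The first two should recover at least half the diluent count. If not, change the neutraliser or use membrane filtration with rinsing.
- Organic load may differ, and protein suppresses many antiseptics. Agree on one composition and level, such as 0.3 g/L final bovine albumin without erythrocytes.
- Inoculum preparation affects susceptibility, and the suspending medium is part of the load. Peptides consume chlorine, so with a dilute chlorine rinse, using broth at one site and diluent at the other could explain the whole gap. The broth result may then be closer to activity in wound exudate. Standardise suspending medium, culture age, washing and density.
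- Product concentration or temperature may differ. Use eight parts product, one part inoculum and one part soil at 20 °C.

The quickest first step is to exchange protocols and raw counts. Blank low-dilution plates with growth at higher dilutions strongly suggest antiseptic carryover. Then have both sites test one product lot in three independent runs, using shared reagents and a protocol based on EN 13727.

If the gap persists, swap strain stocks and have one operator work at the other site, or use an accredited third laboratory. Treat the higher result as unconfirmed until neutralisation passes.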